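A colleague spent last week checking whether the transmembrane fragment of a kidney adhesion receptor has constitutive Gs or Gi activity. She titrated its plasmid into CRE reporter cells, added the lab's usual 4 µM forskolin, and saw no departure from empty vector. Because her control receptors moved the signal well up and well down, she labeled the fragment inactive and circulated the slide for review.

Repeat the titration with no forskolin, a submaximal dose and a high dose, starting at 0, 5 and 50 µM, and divide by identically treated vector. A fragment activating both Gs and Gi can cancel its own signal at intermediate stimulation, however much room the controls demonstrate. Low background favors detecting Gs, while high background favors Gi. Next, at submaximal forskolin, look for a rise after blocking Gi/o with pertussis toxin, and for suppression in Gαs/olf knockouts that still respond to forskolin. Until then, the slide should say "no net change at 4 µM."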